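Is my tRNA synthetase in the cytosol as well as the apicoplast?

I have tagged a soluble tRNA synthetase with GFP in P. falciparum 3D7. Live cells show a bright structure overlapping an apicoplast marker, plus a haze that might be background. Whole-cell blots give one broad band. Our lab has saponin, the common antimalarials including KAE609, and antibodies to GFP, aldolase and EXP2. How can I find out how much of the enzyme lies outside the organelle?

You can drain the cytosol and measure what stays. KAE609 inhibits PfATP4, which makes cholesterol build up in the parasite plasma membrane and lets saponin open it.

The choice that matters most is to draw your conclusion from 1 µM. People naturally pick about 10 nM, ten times the growth EC50, and trust aldolase to confirm extraction. But proteins escape unequally, and an enzyme can be only partly released at 100 nM while aldolase is fully released. Your haze could then be counted as apicoplast protein.

1. Synchronize the culture and use it at 30–34 h in normal-sodium medium. Rings and low-sodium-adapted parasites cannot be relied on to respond.
2. Verify that your saponin lot releases aldolase after drug treatment but not after vehicle.
3. Incubate three aliquots of about ten million infected cells for 2 h with vehicle, 100 nM or 1 µM KAE609.
4. Leave the drug in, add saponin to 0.05%, and wash twice with PBS.
5. Dissolve the pellets in 2% SDS, load equal parasite equivalents, and probe with all three antibodies. Aldolase should vanish from treated pellets while EXP2 stays. If aldolase persists, examine staging and saponin before adding more drug.
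6. Calculate retention as (GFP/EXP2 at 1 µM) ÷ (GFP/EXP2 in vehicle). One minus retention estimates the cytosolic share.
7. If retention falls between 100 nM and 1 µM, add doses to find a plateau before giving a percentage.
8. Check a soluble luminal marker, since EXP2 cannot reveal apicoplast damage. Also image unfixed, extracted cells on poly-lysine within about 15 minutes. Cytosolic haze should be gone, while the bright structure should still overlap your marker.

Only tagged isoforms of one enzyme support this dose, and the minimum needed is unknown. Your best check is a leaderless version of the synthetase, which should wash out completely.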